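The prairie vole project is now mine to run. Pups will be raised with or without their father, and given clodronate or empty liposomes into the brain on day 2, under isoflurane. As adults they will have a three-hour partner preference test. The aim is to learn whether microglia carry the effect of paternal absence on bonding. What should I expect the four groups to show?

I notice that I've been thinking of the vehicle animals as untreated, when they have had a procedure aimed straight at the cells of interest. A background treatment like that can change how an animal responds to adversity. Subtracting one control group from the other removes whatever the treatment does alone, but leaves in whatever the two do jointly.

So suppose fatherless voles bond poorly only when their microglia have also had to clear liposomes or respond to a needle track. I'd see weak preference in the fatherless vehicle group and normal preference with clodronate. My hypothesis predicts the identical picture, and I would end up blaming too much on the missing father.

In newborn rats, empty liposomes can themselves shift microglial form. The evidence is slight, the link to behavior is unproven, and voles may differ, so this is something to check. I'll compare microglia about 24 hours after saline or empty liposomes, scoring the percentage of unbranched cells, since average branching can miss a change. Histology can't clear the behavioral result, though, so both family types also need saline and uninjected groups. For each sex, I'll compare the effect of paternal absence across all four treatments. If microglia mediate that effect by itself, it should be about equal in the three controls and reduced by clodronate.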